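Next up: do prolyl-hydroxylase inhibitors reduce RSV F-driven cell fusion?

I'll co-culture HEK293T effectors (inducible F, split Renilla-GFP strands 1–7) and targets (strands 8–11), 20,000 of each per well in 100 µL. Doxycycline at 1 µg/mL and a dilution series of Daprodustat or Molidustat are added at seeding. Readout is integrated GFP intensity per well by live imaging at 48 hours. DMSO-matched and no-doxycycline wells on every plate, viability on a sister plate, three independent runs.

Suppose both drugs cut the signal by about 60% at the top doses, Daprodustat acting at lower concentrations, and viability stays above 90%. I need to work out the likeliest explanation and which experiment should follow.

GFP needs oxygen to mature, so a hypoxia-related treatment raises the question of whether the reporter itself is dimmed. These drugs stabilise HIF without removing oxygen, however, so maturation should proceed normally. Two different chemical scaffolds are also unlikely to share an ability to quench GFP or block its reassembly. HIF can restrain translation, but explaining a 60% fall would take a large loss of a stable reporter in cells that remain healthy. That is the less likely reading, and it would be visible in the images I already collect as equally large but dimmer syncytia.

The likeliest explanation is that on-target HIF stabilisation reduces fusion, with Daprodustat the more potent drug in these cells. This could work through less fusion-competent F on effectors or a change in host factors supporting fusion.

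Next I'll repeat both dose series with HIF-1β knocked out in effectors, targets or both, confirming loss of CA9 induction and measuring surface F alongside. Rescue of fusion would establish HIF dependence and indicate which partner matters. Unchanged surface F with rescue in targets would point to a host entry factor.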